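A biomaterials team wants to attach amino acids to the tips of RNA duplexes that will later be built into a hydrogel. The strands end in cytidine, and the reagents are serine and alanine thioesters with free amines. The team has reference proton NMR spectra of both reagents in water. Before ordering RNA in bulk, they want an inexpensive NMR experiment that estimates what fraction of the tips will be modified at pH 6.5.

**What would most people try first, and why does it mislead?**

They would choose cytidine 5′-monophosphate for its resemblance to the last residue. However, that monoester is much less reactive than a residue joined through a diester, probably because additional charge makes its diol less acidic. The forecast would be too pessimistic.

**What belongs in the tube instead?**

Use cytidine itself, which approximates diester reactivity and loses little reagent to its 5′-hydroxyl. Incubate 20 mM with 200 mM thioester in 0.5–1 M MES, pH 6.5, at room temperature. Monitor for a full day or more. The modified fraction is the combined H1′ area of the 2′-, 3′- and bis-esters over the H1′ area of every cytidine species.

**How far can the team trust that estimate?**

It is provisional, as findings differ among laboratories. They should run the monophosphate in parallel, confirm that deoxycytidine scarcely reacts, and test a little labelled duplex on a chilled denaturing gel near pH 5. That duplex should have the planned ends, since overhangs alter yields.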